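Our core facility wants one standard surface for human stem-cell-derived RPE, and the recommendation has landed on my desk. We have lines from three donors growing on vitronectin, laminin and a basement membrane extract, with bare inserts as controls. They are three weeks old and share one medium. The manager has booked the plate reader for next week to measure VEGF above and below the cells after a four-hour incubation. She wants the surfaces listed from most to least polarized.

If I sort that plate by basal:apical VEGF, I may penalize perfectly good coatings. Such a brief incubation can hide or invert the basal preference of polarized RPE on coated membranes, which flatters the bare controls. Perhaps the matrix holds on to VEGF, but that is only a hypothesis. The list should rest on how strongly bestrophin-1 (BEST1) is concentrated basolaterally.

My plan is as follows.

1. I will wait until around day 28 and keep serum identical, because a resistance plateau does not mean that cell shape has settled.
2. I will note each insert's actual resistance without sorting inserts into passes and failures.
3. I will give the membranes 30 minutes in 4% paraformaldehyde, then trim off a portion for ZO-1 and actin.
4. I will cryoprotect the rest in 10% and then 20% sucrose, for half an hour apiece, followed by 30% overnight at 4 °C. After embedding, I will take 10 µm frozen cross-sections.
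5. I will label BEST1 and nuclei and image near 63×. Confocal side views will do only if I verify that both surfaces resolve through the pigment.
6. I will calculate total fluorescence per unit of signal area on each face, and divide basolateral by apical. Correctly polarized cells score above one.
7. I will order the surfaces by their average over donors. Gaps within the donor spread count as ties, which resistance, epithelial appearance and culture success will settle.

Experience with pig RPE may not transfer to our lines, so I need to confirm that BEST1 stains clearly and that the order holds across donors. The favorite must also have continuous ZO-1, a circumferential actin belt and little mesenchymal growth.

The manager can keep her booking, but I will request about 24 hours of collection and a correction for chamber volumes. That is no guaranteed cure, so if VEGF alone disagrees with localization, I will follow localization.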